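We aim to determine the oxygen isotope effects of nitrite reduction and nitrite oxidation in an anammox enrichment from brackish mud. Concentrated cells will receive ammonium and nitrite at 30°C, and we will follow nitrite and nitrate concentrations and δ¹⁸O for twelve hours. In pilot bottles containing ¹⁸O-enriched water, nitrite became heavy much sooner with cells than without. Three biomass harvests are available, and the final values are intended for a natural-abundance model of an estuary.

We will use four graded waters and fit each bottle on its own before combining any results. The pilot indicates that the cells accelerate oxygen exchange between nitrite and water. If our model captures this imperfectly, enrichment will enlarge the error and pass it into the isotope effects, even when the curves fit well. A single water would conceal the problem, and a joint fit to two extremes would build it into the answer.

**Design.** Each harvest will be divided among unlabelled, +30, +60 and +120‰ waters, giving triplicates. The middle levels will separate a trend from scatter. Cell-free controls will provide the abiotic exchange rate.

**Model.** Isotope mass balances will cover reduction, oxidation and exchange. Exchange will alter nitrite δ¹⁸O at the rate k(δwater + εeq − δnitrite), with εeq held at its abiotic value of about 12‰ and k comprising the control rate plus a fitted biological rate. New nitrate will follow ⅔δnitrite + ⅓δwater − E. Here E = ⅔εoxidation + ⅓εwater, and εwater describes incorporation of water oxygen.

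**Primary decision.** We will plot every bottle's parameters against measured water δ¹⁸O and pool only if none shows a trend. True effects cannot depend on the label. This test includes E, whose comparatively narrow interval does not protect it from shifting by several per mil.

**Response to drift.** We will impose a series of common k values spanning and exceeding the fitted range, then refit. Each effect will be judged separately, because a rate that flattens one trend may leave another.

**Priors.** All effects may be positive (normal) or negative (inverse). We will flag posteriors that resemble their priors as poorly informed.

**Reporting.** Persistent drift will appear as model uncertainty. The estuary model will use near-natural-water estimates, with sensitivity runs over the whole range. Highly enriched bottles will chiefly constrain exchange, which we will reassess for estuarine cell densities. Evidence for such drift is limited, its cause is unconfirmed, and we will not assume that unlabelled estimates are unbiased.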